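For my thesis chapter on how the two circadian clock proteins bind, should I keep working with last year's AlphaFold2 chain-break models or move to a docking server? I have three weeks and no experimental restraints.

I'd rerun the pair with AlphaFold-Multimer in ColabFold, keeping last year's models for comparison. It takes about a day, and docking without restraints is usually less reliable.

- Use multimer v3 with paired and unpaired alignments, five models, five seeds and up to 20 recycles.
- Try both full-length proteins and the likely binding domains, since clock proteins often have long disordered regions. Test those as overlapping fragments too, as they may carry binding motifs.
- Look for ipTM above about 0.8, low interface PAE and agreement across seeds.

If binding is transient, Rosetta interface energy after constrained relaxation may expose wrong chain-break models better than confidence does, since their chains often barely touch. This may not hold everywhere, so check on similar solved complexes.

AlphaFold Server is a good second opinion, especially if phosphorylation matters. Use ClusPro only if both new predictions fail and the binding domains are rigid.

Stop modelling after a week, check against any published mutations, and write up the interface as a testable hypothesis.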